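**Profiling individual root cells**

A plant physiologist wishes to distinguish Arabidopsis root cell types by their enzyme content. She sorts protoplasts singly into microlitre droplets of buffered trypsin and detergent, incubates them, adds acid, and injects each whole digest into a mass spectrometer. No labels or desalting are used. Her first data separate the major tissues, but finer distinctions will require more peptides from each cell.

A minimal digest limits handling losses, but it sacrifices peptides whose cysteines are disulfide-bonded or become oxidized. Conventional reduction and alkylation would protect them at the cost of further additions and side reactions.

The economical solution is to reduce only. Make the master mix with fresh dithiothreitol (DTT), initially 1 mM, to maintain free thiols throughout digestion. Immediately afterwards, bring the wells to about pH 2 and chill them. Protonated thiols reoxidize slowly, so alkylation is unnecessary unless the peptides will return to neutral or basic pH. The database search must treat cysteine as unmodified, since fixed carbamidomethylation assigns these peptides the wrong mass.

Precursor identifications may rise by nearly a fifth, and proteins by about half that proportion. As lesser refinements, adding Lys-C to trypsin reduces missed cleavages, and 0.01% dodecyl maltoside can be sufficient detergent.

The benefit has not been consistent across laboratories and needs confirming in protoplasts. Test 0, 0.5, 1 and 2 mM DTT on similarly sized cells, without match-between-runs. Adopt the lowest concentration at which cysteine precursors plateau without harming total identifications or cleavage.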